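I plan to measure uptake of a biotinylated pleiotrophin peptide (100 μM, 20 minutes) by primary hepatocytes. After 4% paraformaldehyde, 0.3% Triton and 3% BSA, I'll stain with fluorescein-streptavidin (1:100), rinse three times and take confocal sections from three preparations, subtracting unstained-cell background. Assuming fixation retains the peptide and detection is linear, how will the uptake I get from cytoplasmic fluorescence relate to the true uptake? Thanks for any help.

Let's follow the signal from the dish to the final number. We add biotinylated peptide, and some binds the surface while some enters the cells. We are granting that fixation keeps it there and that detection is linear. Triton then opens the membranes, including those of the mitochondria, and we add streptavidin, which reports any accessible biotin, whatever it is attached to.

That matters because hepatocytes are especially rich in their own biotin. It is covalently attached to pyruvate, propionyl-CoA and methylcrotonyl-CoA carboxylases in mitochondria, and to acetyl-CoA carboxylase in the cytosol. These proteins are fixed in place, BSA does not mask their biotin, and rinsing will not remove the bound streptavidin. We should therefore expect substantial, granular cytoplasmic staining in cells that never saw peptide, and it could easily pass for endosomes.

Now we subtract the unstained cells. They received no streptavidin, so we remove autofluorescence but keep all the endogenous biotin signal. To ignore it, we would need the peptide signal to be many times larger. A 100 μM dose may give appreciable uptake, but after 20 minutes in this cell type we cannot assume that margin, and the background could rival or exceed it. Nonspecific streptavidin sticking and surface-bound peptide should be smaller contributions, given the blocking, rinses and confocal sections drawn clear of the membrane.

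So our figure will overestimate true uptake, by an added offset that would be present even if nothing entered. We should instead subtract peptide-free cells from each preparation, fixed, permeabilised, stained with streptavidin and imaged identically. If that background swamps the difference, we can switch to a directly fluorescent peptide. An ordinary avidin and biotin block after fixation would not help, because it would mask our peptide too.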